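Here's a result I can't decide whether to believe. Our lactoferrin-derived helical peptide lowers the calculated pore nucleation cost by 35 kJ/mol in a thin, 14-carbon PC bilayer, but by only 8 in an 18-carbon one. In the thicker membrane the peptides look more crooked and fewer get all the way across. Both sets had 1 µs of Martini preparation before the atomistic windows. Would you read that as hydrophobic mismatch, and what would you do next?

Mismatch is plausible and the direction is right, but I wouldn't trust the size of the difference until you have explained the crooked peptides. I would proceed in this order:

1. Check when they bend. If it happens in Martini 2, read the secondary structure assignment in the topology. A coil or turn label inside the helix creates a permanent hinge, which can trap U shapes that survive backmapping and stabilise the pore less, even when the profile looks converged. If experiments indicate spanning helices, rebuild with a continuous helix, even if the deposited structure is kinked. The evidence for this choice is mixed, so check it by comparing both builds in each lipid.

2. Test for memory of the preparation. Thick membranes fill the rim slowly, so extend the Martini hold at the initial defect to about 5 µs. Restart three or four windows near nucleation in each lipid from straight, spanning peptides, using 200 ns or more and equal rim numbers. Convergence to the original shapes and mean forces supports your result. Persistent differences mean that the 27 kJ/mol gap depends on the starting state.

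3. Check the comparison. Both bilayers must be fluid, which excludes DSPC at 310 K, and DMPC versus DOPC changes saturation too. Compare fractional reductions as well, since the bare barriers differ substantially.

4. Compare lengths. At 0.15 nm per helical residue, spanning a 2.7 to 3 nm core takes about 18 to 20 residues.

If the effect survives, run monounsaturated 14, 16 and 18-carbon PCs with three preparations each. A helix one or two turns longer recovering activity in the thickest membrane would be your strongest evidence for mismatch.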